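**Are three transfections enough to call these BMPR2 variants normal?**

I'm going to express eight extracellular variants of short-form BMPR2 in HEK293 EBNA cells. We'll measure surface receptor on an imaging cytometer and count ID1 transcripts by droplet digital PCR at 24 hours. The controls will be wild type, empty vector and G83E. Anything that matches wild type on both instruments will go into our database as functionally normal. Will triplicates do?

**Best answer**

Triplicates are fine, but a normal call needs confirmation in a disease-relevant line. BMPR2 N126S reaches the surface of EBNA cells and shows no clear ID1 defect there, yet fails to drive a BRE-luciferase reporter in liver and endothelial lines. Counting transcripts in droplets still tests only one host under one set of conditions, and nobody has established which of those hides the defect. G83E won't warn you, since it fails in all of these lines.

Add N126S to your controls and transfect EBNA and an endothelial line at three receptor DNA doses, together with BRE-luciferase and β-galactosidase. Give both lines 48 hours in 10% serum, starve overnight and read. Divide luciferase by β-galactosidase, then calculate (variant − empty vector)/(wild type − empty vector) for each line and dose.

If a variant passes only in EBNA at every dose, believe the endothelial result. If lower doses or matched conditions expose it in EBNA, adopt those conditions. If it passes in both while the defective controls fail, enter it as "no defect detected under these conditions".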